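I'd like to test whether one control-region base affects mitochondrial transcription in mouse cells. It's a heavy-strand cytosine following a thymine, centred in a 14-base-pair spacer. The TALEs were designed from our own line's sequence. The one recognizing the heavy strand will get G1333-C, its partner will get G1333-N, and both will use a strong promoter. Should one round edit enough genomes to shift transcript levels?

Control-region polymorphisms could spoil TALE binding, but designing from your own cells takes care of that.

Binding is only part of the job, though, when two different fragments must meet to form the enzyme. Their order along the DNA can decide which strand is more readily attacked, probably because it changes where the catalytic site faces.

You have the C-terminal fragment on the TALE that reads the target strand. That sounds natural, but for central cytosines it is generally the weaker arrangement. I'd expect reduced editing, and unchanged transcripts might then persuade you that the base is unimportant.

Give G1333-C to the light-strand TALE, opposite your cytosine, and G1333-N to the heavy-strand TALE. Measure the gain by sequencing both versions in sorted cells after a week. Strong expression can also scatter edits that confuse your assay, so compare whole mitochondrial genomes with untreated ones. If there is an excess, lower expression with a 3′ ribozyme, T2A linkage or both, and confirm that enough target editing remains.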